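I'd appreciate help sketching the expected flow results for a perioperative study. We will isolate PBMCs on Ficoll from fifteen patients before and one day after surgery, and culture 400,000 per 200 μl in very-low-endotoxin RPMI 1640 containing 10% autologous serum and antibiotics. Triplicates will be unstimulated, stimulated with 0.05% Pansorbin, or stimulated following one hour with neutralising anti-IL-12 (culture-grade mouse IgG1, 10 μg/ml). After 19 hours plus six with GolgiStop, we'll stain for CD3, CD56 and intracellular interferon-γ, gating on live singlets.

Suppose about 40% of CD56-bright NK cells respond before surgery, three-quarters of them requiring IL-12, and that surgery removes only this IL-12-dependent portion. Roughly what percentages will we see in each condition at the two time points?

Pansorbin drives NK interferon-γ largely through monocyte cytokines, including IL-12. If three-quarters of a 40% response requires IL-12, that portion is 30 percentage points, leaving 10 that are independent of it. Surgery and the antibody remove the same portion, so their effects will not add.

Could protein A on Pansorbin soak up the neutralising antibody? It binds mouse IgG1 weakly at culture pH, and 10% autologous serum supplies roughly 1 mg/ml of human IgG, a hundredfold excess of a stronger binder. The anti-IL-12 should therefore remain available, in ample excess over the cytokine produced. Unstimulated background should be low in this medium.

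Before surgery, expect roughly 0–2% of CD56-bright NK cells to be interferon-γ positive without stimulation, 40% with Pansorbin and 10% with Pansorbin plus anti-IL-12. One day after surgery, expect roughly 0–2% without stimulation, 10% with Pansorbin and still 10% with Pansorbin plus anti-IL-12.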